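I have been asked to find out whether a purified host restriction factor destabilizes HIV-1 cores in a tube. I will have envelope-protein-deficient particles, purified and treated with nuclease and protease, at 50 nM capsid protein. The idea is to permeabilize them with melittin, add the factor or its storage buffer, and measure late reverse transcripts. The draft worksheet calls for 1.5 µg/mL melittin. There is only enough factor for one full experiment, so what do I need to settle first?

I need to know that late DNA reflects capsid stability under my conditions. Simply confirming that 1.5 µg/mL gives product would not tell me that. Under roughly 2.5 µg/mL melittin, synthesis can reach completion with no added inositol hexakisphosphate (IP6), so the need for this capsid stabilizer can be understated. If membrane remnants are shielding the core, or if the particles are holding on to their packaged IP6, I could also misjudge what the factor does.

I will spend particles on a pilot and leave the factor in the freezer. The series will be 1, 2.5 and 10 µg/mL melittin, plus the worksheet's 1.5 µg/mL. Every dose gets two reactions, one containing 40 µM IP6 and one containing none. I also need a melittin-free control and a dNTP-free control, the latter showing how much signal is plasmid or other preexisting DNA.

My mix will be 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin, with 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP. For DNA synthesis I will add 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP. The particles stay at 50 nM capsid protein, and the tubes spend 16 hours at 37°C before qPCR for late products.

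What counts is the gap within each pair, provided the supplemented tube makes plenty of DNA. Should 1.5 µg/mL show a clear gap, the worksheet can stand. Otherwise my first move is to 10 µg/mL, where particles of this kind reverse transcribe efficiently and do worse when IP6 is left out. I will reserve the same particle stock and melittin lot for the main run, since changing either would call for another check.

I will thaw the factor once I have that dose, and carry the IP6 pair into the final experiment.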